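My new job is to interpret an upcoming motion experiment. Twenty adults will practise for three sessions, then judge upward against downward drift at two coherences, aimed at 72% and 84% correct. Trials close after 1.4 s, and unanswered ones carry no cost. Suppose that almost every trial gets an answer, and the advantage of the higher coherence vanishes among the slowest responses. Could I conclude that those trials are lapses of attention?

The trials I'd be calling lapses are also those nearest a time limit that everyone knows. When a chance to act is about to expire, the standard for acting can drop. Late actions would then be poorly founded however attentive the actor was.

Here, three sessions teach people when 1.4 s is up, and they probably accept ever less net evidence as it approaches. A choice resting on almost none is nearly a coin toss at either coherence. I could therefore be blaming inattention for something that attentive observers do. Reports from different labs conflict, though, so I can't assume this explanation either.

The vanishing advantage wouldn't establish lapses. Even an unpenalized window can bring easy and hard conditions gradually down to about chance, with the easy one falling further. To test that, I'll count omissions by person and coherence, then fit single-trial accuracy against response time with two joined logistic segments, keeping the first slope nonnegative and finding the join by grid search. I'll report the group confidence interval at 1.4 s. A steep fall, an endpoint near 50% and omissions of around 1% or less would together favour a shrinking evidence requirement. Before writing anything about attention, I'll compare diffusion models with and without urgency, allowing drift variability in both, and see which reproduces all three.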